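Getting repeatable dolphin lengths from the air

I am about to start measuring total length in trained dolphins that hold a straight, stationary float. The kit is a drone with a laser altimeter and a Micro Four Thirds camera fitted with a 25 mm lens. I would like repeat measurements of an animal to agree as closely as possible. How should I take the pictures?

Most people start by dropping to about 16 m so that the dolphin looks large in the frame. With your kit and animals, that makes agreement worse. Expect a spread of two or three percent there, compared with about one percent from 40–50 m. How much you gain depends on the rig and the person measuring, and runs from modest to several-fold.

The extra spread presumably comes from the height readings. You calculate length as pixel count × pixel size × height ÷ focal length, so being 1% out in height puts you 1% out in length. It takes only 16 cm to do that at 16 m, but 45 cm at 45 m.

Calibrate your lens, aim vertically down and match every photograph to its laser reading. If the laser is fixed to the airframe, multiply its range by the cosine of the tilt angle. The smaller image costs you next to nothing in average accuracy, so set your hover to about 45 m.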